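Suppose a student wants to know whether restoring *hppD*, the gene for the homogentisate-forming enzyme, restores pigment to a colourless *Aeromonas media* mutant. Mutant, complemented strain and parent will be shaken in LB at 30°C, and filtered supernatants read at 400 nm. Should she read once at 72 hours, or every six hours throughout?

A lone endpoint is risky when a signal can fade beforehand. Manganese tracer in mouse brain, for example, can brighten a region within hours and dim by the next day, probably through clearance. Homogentisate itself behaves similarly, peaking at first browning and dwindling as the culture darkens, so a late search can miss it.

Such a miss requires something to remove what is being measured. This student is measuring the pigment, an end product that accumulates through 72 hours. The precursor's disappearance takes none of that colour away.

One reading will do. She should filter the 72-hour supernatants, blank against uninoculated LB, and compare the complemented strain's absorbance with those of the mutant and parent.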